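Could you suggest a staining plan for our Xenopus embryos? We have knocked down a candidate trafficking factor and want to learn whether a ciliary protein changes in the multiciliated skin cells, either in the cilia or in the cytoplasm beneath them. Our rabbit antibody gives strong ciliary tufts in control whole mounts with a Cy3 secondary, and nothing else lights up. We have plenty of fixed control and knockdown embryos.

Split each group between two stains. Keep Cy3 for the tufts, and use enzymatic amplification for the cytoplasm. Your control cytoplasm is already blank, so Cy3 could never show its depletion, and even weakened trafficking might keep the cilia bright.

1. After the primary, wash well, postfix in 4% paraformaldehyde for 20 minutes, rinse and reblock.
2. Use biotinylated anti-rabbit at 1:250 overnight at 4°C, then wash.
3. Premix avidin and biotinylated peroxidase for 20 minutes, each at 1:100 in block without azide. Apply for 25 minutes and wash.
4. Develop in 1:50 fluorescent tyramide for about 20 minutes, stop with cold Tris-saline-Tween, and wash before imaging.

Tune dilution and timing on controls to get clear cytoplasmic signal short of a plateau, then hold them constant. Verify that signal against embryos depleted of the ciliary protein itself and embryos given no primary.

Describe cytoplasmic staining as stronger or weaker, because it is not proportional to protein. The benefit is unproven for your target, so inspect both stains together during the pilot.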